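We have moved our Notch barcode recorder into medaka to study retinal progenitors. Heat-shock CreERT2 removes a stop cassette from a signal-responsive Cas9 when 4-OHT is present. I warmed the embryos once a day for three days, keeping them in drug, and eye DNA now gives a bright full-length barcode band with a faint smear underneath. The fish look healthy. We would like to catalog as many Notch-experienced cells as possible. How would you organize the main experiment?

Your shocks are a whole day apart. Each probably produces a short burst of CreERT2 that recombines few cells, so three can look much like one. In zebrafish, closely repeated pulses can lift editing from around a fifth to around four fifths without obvious extra deaths.

Start from the zebrafish schedule. Give 35 minutes at 37°C during gastrulation (8 hpf in zebrafish), then 10 µM 4-OHT overnight. At the stage matching a 24 hpf zebrafish, load embryos singly into PCR tubes with 100 µl of that solution. Program 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, leaving the lid unheated and replacing the drug after the fourth. About a day after loading, give four hours of drug in dishes, then wash.

This schedule has only modest support in zebrafish, and medaka may differ in heat response and drug uptake. Pilot it against single-shock and drug-free cycled siblings, sequence the eyes, and track survival through hatching. Save short PCR products, because cycling favors deletions across several targets.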